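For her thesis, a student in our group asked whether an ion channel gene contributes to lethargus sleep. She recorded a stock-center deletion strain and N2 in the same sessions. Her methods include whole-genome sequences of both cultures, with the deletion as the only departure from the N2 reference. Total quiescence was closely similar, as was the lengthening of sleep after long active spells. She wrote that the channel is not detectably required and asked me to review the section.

Her conclusion stands. Normal totals from a stock strain deserve a second look when the rest of its genome is unknown, because a second variant can cancel a real deficit. The familiar case is ceh-17(np1), whose stock harbors fln-2(ot611) and shows reduced lethargus quiescence only once outcrossed. Whether ot611 itself does the masking is unsettled, but such a strain needs genotyping and crossing before anyone calls the gene dispensable.

Here the sequences answer that question. They come from the cultures she recorded, they show wild-type fln-2 in both, and they leave the deletion as the only identified difference. Weeks of backcrossing would give her the matched background she already has. Her bout analysis also gives no sign of a homeostatic defect beneath the totals.

I recommended keeping the direct comparison with N2, using each worm as a replicate and showing confidence intervals so readers can see how large an effect is excluded. The claim should stay specific to lethargus under her recording conditions. The section can go forward without further experiments.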